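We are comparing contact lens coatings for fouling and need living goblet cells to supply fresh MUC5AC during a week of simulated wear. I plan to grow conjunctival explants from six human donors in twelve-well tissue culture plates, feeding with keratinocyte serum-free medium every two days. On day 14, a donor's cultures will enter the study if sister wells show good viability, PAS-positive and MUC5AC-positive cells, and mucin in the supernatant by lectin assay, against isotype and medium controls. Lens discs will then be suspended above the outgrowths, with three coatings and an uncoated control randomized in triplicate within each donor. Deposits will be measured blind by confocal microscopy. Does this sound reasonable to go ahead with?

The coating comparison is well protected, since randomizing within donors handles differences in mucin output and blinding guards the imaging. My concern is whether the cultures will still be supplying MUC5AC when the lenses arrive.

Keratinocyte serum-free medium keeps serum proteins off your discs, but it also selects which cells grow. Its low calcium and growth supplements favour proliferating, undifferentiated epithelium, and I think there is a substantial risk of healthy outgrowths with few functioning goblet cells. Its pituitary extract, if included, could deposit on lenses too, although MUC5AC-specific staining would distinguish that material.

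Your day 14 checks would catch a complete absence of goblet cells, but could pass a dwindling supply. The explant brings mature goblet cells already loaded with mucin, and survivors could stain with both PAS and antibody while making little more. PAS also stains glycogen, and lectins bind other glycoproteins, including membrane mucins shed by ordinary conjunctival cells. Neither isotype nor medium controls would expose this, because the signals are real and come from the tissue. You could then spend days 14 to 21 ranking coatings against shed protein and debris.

Since the cells arrive already loaded, any replacement test has to face the same question: could stored mucin alone pass it? Finding MUC5AC in the medium at successive feeds could be explained that way, as we know neither the size of the store nor how quickly it drains. A different medium might help, but it would need verifying too. The missing evidence concerns synthesis itself.

I would postpone the coating comparison and follow production in the first two donors. Keep some freshly isolated epithelium as each donor's baseline, and collect outgrowths without their explants on days 7, 14 and 21. Run RT-qPCR for MUC5AC, normalized to stable reference genes, alongside a blot for the intact, high-molecular-weight protein. The baseline matters because two late samples could agree simply because most expression had already gone.

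Use these cultures only if transcript and intact protein are sustained across the intended wear period. Otherwise, the lenses should wait for a source whose continuing production has been demonstrated.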